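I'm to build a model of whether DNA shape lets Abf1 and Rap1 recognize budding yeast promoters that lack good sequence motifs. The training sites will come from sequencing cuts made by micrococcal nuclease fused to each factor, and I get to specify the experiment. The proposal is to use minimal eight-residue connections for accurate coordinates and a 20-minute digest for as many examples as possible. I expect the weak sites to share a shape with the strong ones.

My biggest risk is labeling something as bound when it isn't. Late peaks with poor motifs might reflect transient binding, but might just be nonspecific cuts in open chromatin near a real site. About half fall within 250 bp of a strong site, far above chance, and subtracting free MNase won't settle what they are. Their shape also resembles that of random sites processed identically, so I could recover my expected result without learning anything about recognition.

The minimal connection won't improve my coordinates either. Taking out 3×FLAG to go from 33 residues to eight leaves cuts much as they were or, as bench experience has it, sometimes removes them altogether. C-terminally tagged Rap1 cuts only with the long linker, so I'd have no Rap1 training set.

Here is what I need to do.

1. I'll request 33-residue fusions for both factors, plus a free nuclear MNase strain.

2. I'll have permeabilized cells digested in 2 mM calcium at 30°C for about 30 seconds. The 20-minute sample will be kept separate, as a source of candidates.

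3. I'll convert every track to ends × genome size / mapped fragments, subtract the matching control, and call reproducible sites from the early sample.

4. I'll orient strong matches (p < 0.001) by strand and average ends per base over 100 bp. One-sided cuts would show which way a protein faces, but I expect both flanks for these two, which doesn't imply unoriented binding.

5. I'll put random sites through exactly the motif search and alignment used for the late candidates, then compare both shape and distance to strong sites.

6. I'll ask for an independent binding assay on those candidates before making any claim about shape recognition.

The model will be trained on the 30-second sites, and late, poor-motif peaks stay out of the positive set until they are validated.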